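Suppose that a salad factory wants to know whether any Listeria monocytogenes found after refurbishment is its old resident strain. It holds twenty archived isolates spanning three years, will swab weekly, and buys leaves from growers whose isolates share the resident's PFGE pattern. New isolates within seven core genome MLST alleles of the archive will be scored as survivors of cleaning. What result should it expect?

Notice that two rival origins may hold almost the same organism. A population spreads out genetically as it ages, while its separation from a sister population may remain slight. Once the spread exceeds the separation, no threshold of similarity sorts them reliably.

The archive has had three years to diversify, and the growers may harbour its sister population. True survivors will probably pass the rule, but fresh arrivals may also, some lying closer to archived isolates than those lie to each other. The factory risks a false verdict of failed cleaning while contaminated leaves keep coming in. UPGMA, which merges the closest profiles first, offers no protection.

The proper test is whether a new isolate belongs to the resident clade. Sequence the growers' isolates and an outgroup along with the archive. Use assembly-based calls, alone or combined with assembly-free calls, to build a rooted neighbor-joining tree, and check whether growers and residents separate. If they don't, leave the origin open. Score a survivor only when it falls within a distinct resident clade and whole-genome MLST or SNPs agree, however few alleles are involved.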